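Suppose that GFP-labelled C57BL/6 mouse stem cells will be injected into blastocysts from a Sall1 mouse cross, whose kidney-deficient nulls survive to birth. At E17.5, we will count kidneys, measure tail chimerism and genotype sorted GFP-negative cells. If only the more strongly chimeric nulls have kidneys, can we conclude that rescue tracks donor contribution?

The usual worry, that donor DNA disguises null hosts, is met by genotyping sorted host cells.

A subtler issue is the long gap between an event and its scoring, during which evidence can disappear. In allergen-exposed lungs, for example, a dye meant for macrophages briefly marks dendritic cells too, and a final check misses it.

For that to happen here, something must remove rescued embryos. Rat donors supply such a hazard: rescuing Osr1-null mice takes roughly 30–40% tail chimerism, which proves fatal beyond about E14.5. That work requires E13.5 collection, with organ culture for later differentiation.

These donors, however, are mouse cells, so the lethal species mismatch is absent. Collect at E17.5 as planned and plot kidney number against tail chimerism by genotype. The supposed pattern would support the conclusion.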